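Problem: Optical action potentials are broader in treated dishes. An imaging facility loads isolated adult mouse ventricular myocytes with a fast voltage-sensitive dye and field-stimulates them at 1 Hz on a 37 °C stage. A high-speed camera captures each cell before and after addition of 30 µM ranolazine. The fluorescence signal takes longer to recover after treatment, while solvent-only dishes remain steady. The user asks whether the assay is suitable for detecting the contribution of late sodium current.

Explanation: The camera may be reporting a real drug effect. Under these conditions, ranolazine lengthens the mouse action potential while suppressing late sodium current, and that will appear whether voltage is read by dye or electrode. Expecting a narrower signal assumes that the drug affects nothing else of consequence. The near absence of IKr in mice removes only one alternative target. Which other current is responsible has not been established.

Work through these actions before altering the optics.

1. Judge the assay with 10 µM eleclazine in fresh dishes. This more selective inhibitor should shorten APD90. Include wild-type cells, since even their basal late current appears large enough to affect repolarization.
2. Correct all traces for bleaching in the same way, and check that contraction is not distorting their tails. Measure the time from the upstroke to 25% and 90% recovery.
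3. Find each cell's percentage response as 100 × (APD90 after − APD90 before)/APD90 before. Examine APD90 − APD25 too, as the early waveform may barely move.
4. Keep solvent controls matched for elapsed time and illumination, so that dye or light effects are not credited to a drug.
5. Have sister cells patched to confirm inhibition at both working concentrations, which fluorescence alone cannot do. Use a one-second depolarization from −120 to −20 mV, repeated every ten seconds. Subtract the current persisting when N-methyl-D-glucamine replaces bath sodium, then divide the 350–800 ms integral by capacitance.
6. Read the two drugs separately. Shortening with eleclazine supports both the assay and a role for late current. Broadening with ranolazine despite verified block suggests that it has additional targets, so retire it as the shortening reference.

The supporting evidence is modest, so establish response sizes with a pilot on your own microscope. Recheck the direction before moving to other doses, rapid stimulation or whole-heart mapping, and do not assume that it holds in human cardiomyocytes.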